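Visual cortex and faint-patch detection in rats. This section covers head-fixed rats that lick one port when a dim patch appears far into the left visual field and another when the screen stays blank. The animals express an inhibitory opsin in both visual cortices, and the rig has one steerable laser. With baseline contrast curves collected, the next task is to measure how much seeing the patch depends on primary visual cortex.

Each lick reflects both visual evidence and a readiness to answer "yes". Silencing one hemisphere can alter that readiness, perhaps by unbalancing the superior colliculi. Contralateral silencing can favor "no" and ipsilateral silencing "yes", so contrasting them overstates the visual loss.

1. Map the patch's representation and its counterpart in the other hemisphere, so that the targets are equivalent.

2. Schedule contralateral, ipsilateral and simultaneous bilateral silencing. The bilateral condition matters most, because it can cancel the bias and expose a small loss that unilateral fits miss. A reasonable but untested split is 12% each, 10% off-brain light and 54% no laser.

3. Present every contrast in every condition, sampling densely near threshold. Include zero to measure false alarms.

4. Alternate the beam rapidly between two spots, blanking during travel. On unilateral trials, put the second spot off the brain to keep light per site equal. Confirm comparable suppression by recording, since incomplete silencing can spare performance.

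5. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × contrast))) per condition. Report bias, b0, and sensitivity, b1, because threshold, −b0/b1, blends them. Add false alarms and d′ = z(hit rate) − z(false-alarm rate) at each contrast.

6. Set animal numbers from pilot variability, because the bilateral effect may be only a fraction of the contralateral one.

7. Compare each condition with no laser. Lost evidence predicts little ipsilateral change and a bilateral deficit at least as large as the contralateral one. Imbalance predicts opposite shifts in b0 and false alarms that vanish bilaterally. Both may occur.

8. Confirm that bias cancels before taking the bilateral sensitivity loss as the visual contribution. Support comes from limited work on passive whisker detection in mice, results elsewhere are mixed, and fine discrimination or active sensing may differ.

9. Swap the ports in some rats. Decision bias follows the answer's meaning, whereas motor bias follows lick direction.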